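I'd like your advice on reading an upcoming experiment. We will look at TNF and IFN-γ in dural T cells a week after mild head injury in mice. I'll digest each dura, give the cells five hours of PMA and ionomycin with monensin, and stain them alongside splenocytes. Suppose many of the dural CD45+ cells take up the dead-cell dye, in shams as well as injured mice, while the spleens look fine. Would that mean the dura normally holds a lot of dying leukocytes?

No, you couldn't conclude that, because the preparation could produce the same picture. Mouse dural immune cells stimulated in suspension have substantially poorer viability than those stimulated in the intact membrane and released afterwards. Digestion may leave them less able to withstand stimulation, although that is only one possible explanation. Your spleens don't control for how the dura is handled.

Before the injury cohort, take a few matched duras. Process some as planned, and stimulate the rest whole before digesting them, all on the same day with the same reagents. Include unstimulated controls for both. Recover any cells in the whole-tissue medium and add them to the corresponding digest, then stain and acquire with counting beads.

Look chiefly at live CD4+ cells per dura and at TNF and IFN-γ staining. If only the live percentage improves, dead cells were probably just lost along the way. Switch to whole-tissue stimulation if you get more live cells with signal at least as strong. Use either order if they match, and keep your plan if it does better.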